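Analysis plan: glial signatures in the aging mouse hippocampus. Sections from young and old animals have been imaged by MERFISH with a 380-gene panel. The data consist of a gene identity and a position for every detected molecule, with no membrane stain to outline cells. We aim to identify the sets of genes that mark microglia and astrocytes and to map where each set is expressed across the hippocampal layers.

We will apply independent component analysis to binned counts, provisionally at 40 µm. Such bins still allow scattered glia to be unmixed, whereas cell-sized bins can reduce components to individual genes. To confirm the width, we will fit about 100 components to sctransform-normalized counts at 10, 20, 30, 40, 60 and 90 µm. Loadings will be z-scored within each component, and genes with |z| ≥ 3 counted as contributors. We will adopt a width safely above the point where one-contributor components multiply, provided the layers we need remain distinguishable.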